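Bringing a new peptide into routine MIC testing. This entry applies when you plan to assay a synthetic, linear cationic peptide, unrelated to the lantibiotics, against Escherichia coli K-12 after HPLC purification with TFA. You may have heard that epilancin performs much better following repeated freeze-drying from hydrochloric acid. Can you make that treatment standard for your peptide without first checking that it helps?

The usual preparation, drying and dissolving in water, leaves trifluoroacetate on basic residues and might understate potency. However, the gain from HCl treatment is known for epilancin 15X and is a best bet for similar lantibiotics. For an unrelated peptide, check before committing four to five days to every batch.

1. Divide one dried batch in two, so that batch differences cannot affect the comparison.
2. Dissolve one half in 2 mM HCl, freeze it and lyophilize overnight, three times in all. This exchanges trifluoroacetate for chloride.
3. Take the other half through three matching cycles in water, to control for the extra drying and handling.
4. Dissolve both in sterile water and measure their concentrations, because salt masses and recoveries can differ.
5. Run replicate MICs side by side at matched molar concentrations, so that daily variation is not mistaken for a benefit.

Adopt the exchange for all batches only if it consistently improves potency more than twofold. Otherwise keep using water, and look to strain, concentration or structure to explain any weak activity.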